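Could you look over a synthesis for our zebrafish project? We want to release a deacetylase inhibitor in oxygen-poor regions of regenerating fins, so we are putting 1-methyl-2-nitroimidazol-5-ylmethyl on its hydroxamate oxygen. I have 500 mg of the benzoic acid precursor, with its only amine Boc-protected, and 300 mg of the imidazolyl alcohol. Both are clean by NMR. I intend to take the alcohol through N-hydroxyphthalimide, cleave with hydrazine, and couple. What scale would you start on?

The phthalimide sequence is the standard way to guarantee attachment through oxygen, but with your alcohol it leads to an unstable hydroxylamine. Its decomposition is not well characterized, so I would not rely on using it quickly. Put the mask onto the finished hydroxamic acid instead.

Activate your acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour, add 2 equivalents of hydroxylamine hydrochloride, and isolate after 18 hours. Meanwhile, turn the alcohol into its chloride, treating that as a potent alkylator.

Try about 25 mg of hydroxamic acid first, since the precedent is a cinnamic scaffold. Give it 1.0–1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes, add matching equivalents of chloride, and allow 18 hours at room temperature. Stay small and never heat, as this base and solvent can run away.

With your amine protected, about 70–85% of O-alkyl product is a fair hope. Verify the oxygen-bound methylene by carbon NMR, deprotect with TFA and triisopropylsilane in dichloromethane, and remove any free inhibitor by HPLC.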